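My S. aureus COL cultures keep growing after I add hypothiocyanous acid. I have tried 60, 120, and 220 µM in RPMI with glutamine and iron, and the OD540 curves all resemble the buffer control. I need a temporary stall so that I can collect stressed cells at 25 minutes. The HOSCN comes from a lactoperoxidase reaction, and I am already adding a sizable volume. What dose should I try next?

Test 250 µM in LB alongside your RPMI, using one fresh batch and a buffer control for each. COL is more susceptible to HOSCN in LB, even though you might expect rich broth to soak it up. Anticipate about two hours of delay there and little in RPMI. Pushing on in RPMI would probably take at least double the LB dose, which your stock may not deliver.

If only LB stalls, the medium explains your curves. If neither does, recheck the enzyme-free stock by 2-nitro-5-thiobenzoate bleaching. For a 1 cm path, its molarity is ΔA412 × dilution factor / (2 × 14,150).

Next, titrate three independent LB cultures at an OD540 of 0.5 with 0, 95, 135, 175, and 250 µM, keeping volumes equal and following growth for four hours. Around 135 µM should give an hour's delay, and 175 µM should comfortably cover your harvest. Make sure viable counts at 25 minutes have not fallen from their starting level.

Support for this pattern is confined to COL, so retest if you change strains.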